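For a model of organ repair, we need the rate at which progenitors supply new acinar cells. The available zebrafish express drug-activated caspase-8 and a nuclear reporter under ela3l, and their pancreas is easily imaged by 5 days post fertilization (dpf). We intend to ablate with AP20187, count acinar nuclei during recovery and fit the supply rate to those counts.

Let N be acinar number, r the division rate, s the progenitor supply and R the remnant escaping ablation. With constant rates as a simplification, dN/dt = rN + s, so

N(t) = (R + s/r)exp(rt) − s/r.

Late counts mainly constrain R + s/r. Wrongly assuming R = 0 therefore inflates s, so R must be made negligible experimentally.

R probably consists of immature cells that express the caspase only after washout. It thus depends on developmental proliferation, which stays high until about 7 dpf despite bright fluorescence. Dosing at 5–7 dpf leaves around a twentieth of the tissue, and more drug cannot reach nonexpressing cells.

Accordingly, apply 5 µM AP20187 at 7–9 dpf. Count at days 0, 2, 4, 6 and 8 after washout, following 48-hour EdU pulses. Accept R ≈ 0 only if acinar nuclei, including EdU-positive ones, are nearly absent at days 2–4 and ela3l and trypsin qPCR support loss. Otherwise, start later.

Fit s allowing a lag of about four days. Assigning it to the spared ptf1a-positive, ela3l-negative cells remains provisional without lineage tracing.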